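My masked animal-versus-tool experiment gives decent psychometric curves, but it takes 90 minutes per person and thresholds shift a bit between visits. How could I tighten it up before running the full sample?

I'd switch to an adaptive procedure and add proper practice. The length probably comes from trials at delays that tell you little, and the shift between visits is most likely learning.

- Use QUEST or the Psi method to adjust the target-to-mask delay in whole frames, aiming for 75 to 80% correct. Take the starting guess and slope from your pilot curves, with a guess rate of 50% and lapse rate of about 2%.
- Interleave two tracks of 60 to 80 trials per condition, with about 10% easy trials added to monitor attention. At three seconds a trial, that is under ten minutes per condition.
- Give 50 to 100 practice trials with feedback, moving from easy to hard, and about 20 warm-up trials on return visits.
- Draw from a large image pool and use matched, counterbalanced sets across visits, because people learn individual pictures. Equate luminance and contrast, and vary the mask on each trial.
- Fix viewing distance, room lighting and monitor settings, warm up the display for 30 minutes, and log dropped frames. Offer a break every five to seven minutes.

To diagnose the shift, plot each person's second threshold against their first. Consistent improvement suggests learning, which may call for a separate training visit. Changes in both directions suggest measurement noise or alertness, so book the same time of day. Worse performance late in a session points to fatigue. Bootstrap the thresholds too, since a shift within the expected error needs no fixing.

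If you need slopes or whole curves, keep constant stimuli but use five or six delays with about 40 trials each. If thresholds are only two or three frames, fix the delay and adapt target contrast for finer steps.

Try the shorter version twice on four or five new people. If some drift remains, run the conditions you want to compare within the same visit.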